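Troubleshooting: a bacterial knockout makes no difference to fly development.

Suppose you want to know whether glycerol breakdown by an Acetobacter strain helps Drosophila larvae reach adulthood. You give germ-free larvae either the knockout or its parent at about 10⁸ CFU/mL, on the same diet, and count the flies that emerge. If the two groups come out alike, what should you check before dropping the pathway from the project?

Most people would first add replicates or measure something finer, such as wing size. That keeps the same heavy inoculum, which can conceal a real defect. In Aedes aegypti, E. coli mutants lacking fatty acid degradation match their parent at about 10⁸ CFU/mL but produce fewer adults at about 10³, even when they multiply and colonise normally. The large mass of added cells probably provides metabolites that make up for the lost pathway. Something similar could be happening in your flies, so change the dose first.

1. Set up parent and knockout side by side at both 10³ and 10⁸ CFU/mL. Give every group the same amount of food, and include larvae that receive no bacteria.
2. Plate each inoculum to confirm what you delivered.
3. Check that the parent supports development at the low dose. Flies may need more than 10³ CFU/mL, so if the parent fails, work upwards and use the smallest dose at which it succeeds reliably.
4. Score emergence daily, housing larvae singly if practical. Compare the knockout with the parent at the same dose, and calculate a confidence interval for the difference in adult yield.
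5. Count viable bacteria in the food and in late larvae. If the knockout is scarce, investigate its growth or colonisation before attributing any loss to what the pathway does for the fly.
6. If it yields fewer adults despite normal counts, restore the gene and check for rescue. A deficit confined to the small inoculum also means that this dose belongs in your future screens.

Keep glycerol breakdown in the project for now. Drop it only if the low-dose interval also rules out a loss large enough to matter, and record the doses and diet with that conclusion.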